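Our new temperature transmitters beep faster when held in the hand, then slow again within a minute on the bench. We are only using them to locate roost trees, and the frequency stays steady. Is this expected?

Yes, that's exactly what they should do. Temperature transmitters signal warmth through their pulse rate, so your hand speeds them up, and something that small cools again quickly on the bench. The steady frequency is what matters for tracking, and you don't need to calibrate them to find roost trees.

A few things are useful to know in the field:

- A torpid bat's tag can pulse much more slowly, so listen for 10–15 seconds on each frequency and sweep the antenna slowly. Putting a tag in the fridge for ten minutes will let you hear what to expect.
- Tuning can shift slightly with cold or after attachment, so note the best frequency at release and search 1–2 kHz either side.
- A slow signal from one tree could be either a torpid bat or a shed tag. Listen at dusk for it to speed up and move off. If it stays put for several nights in good weather, check the ground below.
- If you use an automatic logger or scanner, set its pulse filter and dwell time to accept the slowest rate.

Warm tags use their batteries faster, so check which temperature the quoted life assumes. When you finish testing, switch them off (usually by taping the magnet back on) and confirm on the receiver that each is silent.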